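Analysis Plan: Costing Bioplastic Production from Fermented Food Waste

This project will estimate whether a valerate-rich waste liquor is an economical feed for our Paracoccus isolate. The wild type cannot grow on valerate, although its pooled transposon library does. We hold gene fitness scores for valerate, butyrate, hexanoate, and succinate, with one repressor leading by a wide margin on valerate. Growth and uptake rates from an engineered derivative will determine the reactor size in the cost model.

Deleting only the leading repressor is the usual starting point, but it could wrongly condemn this feed. Barely growing mutants score enormously when their competitors cannot grow, and another repressor may remain limiting.

We will shortlist regulators with valerate fitness above 1 and t-scores above 4, selecting a partner strongly enriched on neighboring acids, neutral on succinate, and adjacent to complementary catabolic genes. Both singles and the double will be built together, since ineffective singles may work combined. Because that benefit is uncertain, replicated growth curves against the parent will determine which strain we cost.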